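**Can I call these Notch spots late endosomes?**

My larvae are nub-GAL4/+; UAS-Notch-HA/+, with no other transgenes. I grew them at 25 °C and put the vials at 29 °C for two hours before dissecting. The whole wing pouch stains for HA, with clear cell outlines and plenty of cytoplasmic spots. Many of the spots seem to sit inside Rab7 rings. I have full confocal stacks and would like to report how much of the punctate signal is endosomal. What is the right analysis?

**Best answer**

Measure the association with Rab7 in individual optical sections or in three dimensions, because a projection can superimpose unrelated structures. Subtract background, segment the HA puncta and the Rab7 compartments, including their interiors, and calculate the HA intensity within those compartments divided by total punctate HA intensity. Keep the thresholds consistent and report one value per disc. Check bleed-through with single-stained samples, and estimate chance overlap by shifting one channel.

A two-hour warming would change the interpretation if it were releasing GAL4 from Gal80ts. You could then see isolated expressing cells whose newly made Notch was still in perinuclear endoplasmic reticulum puncta, which are easily mistaken for endosomes.

Your genotype contains no Gal80ts, however. GAL4 has been driving expression in the pouch for days, and warming may have raised its output but did not start it. The continuous staining and cell outlines fit a mixture of old and new protein. You can go ahead with ordinary colocalisation and describe the Rab7-enclosed spots as late endosomal, leaving the others unassigned.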